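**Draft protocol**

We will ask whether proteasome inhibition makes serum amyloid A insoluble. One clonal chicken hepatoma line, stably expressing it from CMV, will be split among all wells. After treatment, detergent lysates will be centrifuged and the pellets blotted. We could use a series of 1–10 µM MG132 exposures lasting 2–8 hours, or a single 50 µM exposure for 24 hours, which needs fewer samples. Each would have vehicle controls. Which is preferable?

**Comments**

Uneven transfection is the usual worry, but every well receives the same stable clone.

More important is that the stressed cells must manufacture what you measure. A stress that curbs manufacture can mask the very response it causes. Bacterial promoter assays have this problem: oxidants can make induction look small, probably by harming the reporter enzyme or its synthesis.

Your pellet depends on a supply of new protein. If MG132 cuts that supply, a faint pellet could be misread as continued solubility.

Take the short series. The day-long 50 µM exposure can depress this transgene's mRNA even under a constitutive promoter, with severalfold less protein in lysate and medium. The evidence is slim, the cause is unidentified, and milder dosing still needs verification.

1. At each dose and time, check viability and polyubiquitin accumulation.
2. Measure transgene mRNA against stable reference genes, using DNase-treated RNA and controls without reverse transcriptase.
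3. Quantify soluble lysate, medium and pellet, so that redistribution can be told from overall loss.
4. Assess insolubility at the mildest condition that accumulates polyubiquitin and leaves both viability and transcript unchanged.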